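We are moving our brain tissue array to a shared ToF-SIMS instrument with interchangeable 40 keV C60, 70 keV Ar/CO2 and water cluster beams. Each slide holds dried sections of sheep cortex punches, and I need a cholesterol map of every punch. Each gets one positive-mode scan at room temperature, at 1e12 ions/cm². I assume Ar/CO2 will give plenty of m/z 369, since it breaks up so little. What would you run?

I would begin with water clusters, because Ar/CO2 can leave cortex almost invisible. Counts depend on ejection and ionisation as well as survival, so even 40 keV C60, which fragments more, should beat Ar/CO2 at m/z 369. Yet C60 also nearly misses grey matter in some laboratories, whereas water shows it clearly.

The ranking is not well established across instruments. Scan spare punches with each beam at equal dose, average counts/(dose × area) over about five regions, and choose from those yields. Repeat the check if you change polarity.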